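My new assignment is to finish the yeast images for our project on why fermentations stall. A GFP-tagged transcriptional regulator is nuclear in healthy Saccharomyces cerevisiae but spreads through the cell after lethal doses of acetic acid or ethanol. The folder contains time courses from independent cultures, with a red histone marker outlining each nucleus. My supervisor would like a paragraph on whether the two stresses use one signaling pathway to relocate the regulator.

I cannot tell from this folder whether anything singles out the regulator. Dying yeast might lose many soluble nuclear proteins, and would do so just as reproducibly. The histone offers little reassurance, since chromatin would hold it inside a leaky nucleus.

I need a matching strain with GFP on a nuclear paralog of about the same size, or on an unrelated soluble nuclear protein if the paralog shares its regulation. I will image both strains on the same schedule, starting before membranes fail. I must do this in acid and in ethanol, because one could be selective and the other indiscriminate.

My readout will be integrated cytoplasmic fluorescence divided by the cytoplasmic and nuclear total, after subtracting background. Untreated cultures will show normal variation, and fractionation will check the untagged proteins.

Wherever the regulator moves alone, I can report selectivity relative to that partner and try signaling mutants. Wherever both move, I will report that release is not specific to the regulator, leaving its cause open. For now, my paragraph will describe the redistribution and say that specificity is untested.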